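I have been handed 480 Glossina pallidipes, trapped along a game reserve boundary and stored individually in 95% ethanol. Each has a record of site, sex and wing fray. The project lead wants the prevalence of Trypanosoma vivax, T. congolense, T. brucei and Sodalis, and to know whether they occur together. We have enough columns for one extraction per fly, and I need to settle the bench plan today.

I should extract the head with its proboscis and leave the abdomen out. Grinding everything would cover more organs, but would also count parasites that were merely swallowed. Their DNA reportedly lasts up to eight days in abdomens and only 24 hours in heads. If my flies feed every three days and 3% of meals contain parasites, residue could make 0.03 × 8/3 = 8% of abdomens positive, against 1% of heads.

Will I lose any targets? Heads include foregut and salivary ducts, and yield all four. Even T. brucei can appear in several percent, although dissected glands are typically positive in under 1%.

So I will use a fresh blade for each fly, freeze and crush the head, and purify the DNA. I will run ITS1 and Sodalis haemolysin PCRs, then regress each trypanosome on Sodalis status, sex, age and site using logistic models.

My figures will be proxies that miss midgut-only infections. The clearance times are preliminary, so I will save the bodies for paired testing if more columns arrive.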